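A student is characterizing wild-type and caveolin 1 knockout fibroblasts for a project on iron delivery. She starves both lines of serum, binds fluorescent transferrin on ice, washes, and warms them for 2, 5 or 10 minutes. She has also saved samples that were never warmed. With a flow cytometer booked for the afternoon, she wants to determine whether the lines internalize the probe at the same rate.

**1. Strip the surface probe with a cold acid wash before measuring. Why does this matter most?**

The cytometer counts surface and internal fluorescence together. Leave one unwarmed sample unstripped to measure total binding, and strip another to measure background. The internalized fraction is (stripped warmed signal − background) / (total binding − background). Compare its early slope between lines.

**2. When would such a short incubation mislead in these knockouts?**

It can miss glycosphingolipid missorting, because caveolae are a slow, minor route. That defect emerges after sustained excess, such as 5 µM BODIPY-lactosylceramide for 3 hours at 37 °C and a 1-hour chase, while 15-minute uptake looks normal. Labs have had mixed results, so anyone studying it should check both exposures in their own cells.

**3. Should she lengthen her experiment?**

No. Her cargo is transferrin, which enters within minutes through clathrin-coated pits, and she is asking about its entry rate. Hours of loading would mix uptake with recycling. She should proceed as planned and read matching slopes across independent repeats as similar transferrin uptake.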